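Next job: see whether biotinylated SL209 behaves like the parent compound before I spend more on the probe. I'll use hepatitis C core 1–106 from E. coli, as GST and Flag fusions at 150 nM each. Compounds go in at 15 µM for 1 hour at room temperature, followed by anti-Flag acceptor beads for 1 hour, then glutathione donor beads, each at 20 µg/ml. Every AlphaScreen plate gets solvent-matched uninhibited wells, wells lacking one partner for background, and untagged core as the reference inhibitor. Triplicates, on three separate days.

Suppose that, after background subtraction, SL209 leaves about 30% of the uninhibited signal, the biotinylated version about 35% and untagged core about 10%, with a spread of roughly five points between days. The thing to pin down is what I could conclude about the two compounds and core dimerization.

I could conclude that biotinylated SL209 keeps essentially the parent's activity in this core dimerization assay at 15 µM, which justifies continuing with the probe. Inhibition is about 65% for the probe and 70% for SL209, against 90% for untagged core.

The five-point gap between the compounds is the size of the day-to-day spread, so I can't rank them. Both leave a substantial signal, so the agreement is not just two compounds hitting the assay floor. One concentration doesn't establish equal IC50 values, and I'll describe the result as comparable inhibition at this dose.

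Signal arises when GST-core and Flag-core associate and bring the beads together. Its dependence on both partners and its suppression by untagged core show that it reports core binding to core. Neither bead carries streptavidin, so the biotin has no capture site to compete for.

Could the compounds be binding GST or Flag instead? Binding alone would do little, since they would have to block most of the capture on the beads. Flag is a short, flexible peptide with no pocket, and SL209 doesn't resemble glutathione. That makes tag binding an unlikely explanation for a compound already known as a core dimerization inhibitor. These plates don't locate the binding site, but their job is to show whether adding biotin costs the parent its activity, and it costs little or none. I'll go ahead with the probe.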